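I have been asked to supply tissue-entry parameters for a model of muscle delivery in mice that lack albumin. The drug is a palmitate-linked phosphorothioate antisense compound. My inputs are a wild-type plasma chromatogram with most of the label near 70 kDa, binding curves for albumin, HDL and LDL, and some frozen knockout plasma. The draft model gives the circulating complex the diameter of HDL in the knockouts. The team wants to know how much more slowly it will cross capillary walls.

Everything depends on that diameter, which could be too large. The backbone binds proteins too, so the drug may remain at 60–80 kDa without albumin. Histidine-rich glycoprotein is a plausible carrier, though unproven, and even the wild-type peak need not be all albumin.

I will add binding curves for it and transferrin, then calculate w = binding-site concentration/Kd for every carrier at knockout concentrations. At trace drug levels, each share is w/(1 + Σw). I will check the predicted sizes in the frozen plasma, including at dosing concentrations where scarce carriers may saturate, before modelling any slowdown.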